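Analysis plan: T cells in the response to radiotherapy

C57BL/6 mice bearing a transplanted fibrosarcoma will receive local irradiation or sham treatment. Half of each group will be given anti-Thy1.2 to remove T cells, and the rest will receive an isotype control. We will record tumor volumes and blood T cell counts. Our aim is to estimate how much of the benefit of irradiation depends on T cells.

The comparison will proceed only if the fibrosarcoma lacks Thy1.2. We will first test the depleting clone by flow cytometry on the implantation stock and on untreated tumors, excluding host cells. Nonlymphoid tumors can display lymphocyte markers, and an antibody that restrains the tumor can conceal the cost of losing T cells, even with perfect depletion and isotype controls.

A positive stain will trigger a switch to a Thy1 knockout tumor, once we verify that it grows normally, responds to irradiation and is no longer directly inhibited. Until direct action is excluded, an undiminished benefit will be classed as inconclusive.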